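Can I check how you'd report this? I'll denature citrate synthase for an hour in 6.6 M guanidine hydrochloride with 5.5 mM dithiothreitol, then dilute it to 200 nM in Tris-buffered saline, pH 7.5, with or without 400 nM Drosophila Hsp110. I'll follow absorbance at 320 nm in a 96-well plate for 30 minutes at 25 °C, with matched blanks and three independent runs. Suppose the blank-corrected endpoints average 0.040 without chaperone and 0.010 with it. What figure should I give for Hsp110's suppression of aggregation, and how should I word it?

The calculation is (0.040 − 0.010)/0.040, which gives 75%. Could something other than aggregation be moving the absorbance? Protein and these buffer components absorb very little at 320 nm, and your matched blanks remove the contributions from the plate, buffer and chaperone. That leaves scattering by aggregates as the reasonable explanation. Scattering depends on particle size as well as amount, so naming the readout keeps the claim accurate.

I'd give 75%, with the standard deviation across your runs, and write: “Hsp110 (400 nM) suppressed aggregation of chemically denatured citrate synthase (200 nM) by 75%, as measured by turbidity at 320 nm after 30 minutes at 25 °C (n = 3).”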